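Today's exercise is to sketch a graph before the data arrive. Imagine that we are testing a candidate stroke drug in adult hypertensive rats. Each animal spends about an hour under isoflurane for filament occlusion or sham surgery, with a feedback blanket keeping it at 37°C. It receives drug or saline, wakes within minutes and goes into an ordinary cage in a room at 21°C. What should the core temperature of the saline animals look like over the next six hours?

A hasty sketch stays flat at 37°C, or climbs toward 39°C for the stroke group, and so misses a fall of 2–3°C. Anesthesia opens skin vessels and suppresses heat production, and temperature control can remain impaired after the gas has cleared. Once the blanket is gone, the rat loses heat to the room, even if it received only saline.

So start your line at 37°C. Take it down to about 34.5°C roughly 45 minutes after waking, and bring it gradually back over the next few hours, treating that return as approximate. If you are drawing a group mean, make the dip a little shallower, because individuals bottom out at different times.

Should you add a fever? Only with evidence from your own preparation. Fever can follow hypothalamic ischemia, which depends on the filament and the occlusion time. Even with postoperative warming, hypertensive rats may sit at just 37–38°C after occlusion. The early dip is inferred from rats without stroke, however, and other strains, rooms or anesthetics will shift the numbers.

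Here is how you check and control it. First, pilot recovery in sham and stroke rats with implanted loggers reading every five minutes, since rectal checks beginning at two hours can miss the trough. Second, record the air temperature beside the cages. Third, put each cage half over a 37°C mat for about six hours, letting the rat choose its spot. Fourth, compare treatments on each animal's minimum, time to minimum and time below a preset threshold such as 36°C. Read the absolute values, because two matching groups can both be cold. Fifth, log through 24 hours and prolong warming if needed, since an occasional rat slips below 35°C afterward.

Finally, confirm any drug benefit at measured normal temperature. Cooling itself protects the brain, and it may strengthen a drug's effect, though that remains an unproven explanation for conflicting results.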